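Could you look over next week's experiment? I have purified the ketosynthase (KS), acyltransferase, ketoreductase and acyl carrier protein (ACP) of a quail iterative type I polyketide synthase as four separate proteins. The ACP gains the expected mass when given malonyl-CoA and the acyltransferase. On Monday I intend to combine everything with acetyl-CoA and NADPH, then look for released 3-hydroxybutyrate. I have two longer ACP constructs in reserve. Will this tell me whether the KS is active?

Add a parallel reaction with *E. coli* holo-ACP on Monday, at the same holo concentration. An excised carrier can accept malonate normally yet yield nothing with its own active KS, and your longer constructs may fail likewise. A naturally free-standing carrier can reveal that activity. The evidence is narrow, so compare both yourself.

Confirm KS priming and loading of each carrier by mass spectrometry, and include no-KS controls. Product with only the bacterial protein implicates your excised ACP. Two blanks are inconclusive: the KS fragment could be at fault, so try full-length enzyme next.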